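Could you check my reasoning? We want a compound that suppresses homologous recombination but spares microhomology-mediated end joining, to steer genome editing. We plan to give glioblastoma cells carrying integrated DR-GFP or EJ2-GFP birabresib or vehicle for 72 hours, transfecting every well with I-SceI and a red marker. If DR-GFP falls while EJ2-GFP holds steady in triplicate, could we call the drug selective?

Your readout is made by the very cells you are treating, and a treatment can feed a signal even while hindering the process behind it. For example, blocking the cholesterol-processing enzyme ACAT lets its substrate pile up, so after washout a burst of product exaggerates how much enzyme has recovered.

Your surplus would have a different source. Birabresib, a BET inhibitor, can turn these EJ2-GFP cells green with no nuclease present. It might provoke breaks in the reporter, though that is untested. A steady signal could thus be lost repair topped up by background, and you might steer editing towards a pathway you had inhibited. Neither triplicates nor the red marker would reveal this.

You couldn't yet claim selectivity. Add drug and vehicle wells without I-SceI in both lines, at the same dose for 72 hours. If background rises appreciably, report the comparison as confounded. Then remeasure both pathways at 24 hours using non-replicating plasmids cut in vitro, with intact versions under each treatment to correct for expression.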